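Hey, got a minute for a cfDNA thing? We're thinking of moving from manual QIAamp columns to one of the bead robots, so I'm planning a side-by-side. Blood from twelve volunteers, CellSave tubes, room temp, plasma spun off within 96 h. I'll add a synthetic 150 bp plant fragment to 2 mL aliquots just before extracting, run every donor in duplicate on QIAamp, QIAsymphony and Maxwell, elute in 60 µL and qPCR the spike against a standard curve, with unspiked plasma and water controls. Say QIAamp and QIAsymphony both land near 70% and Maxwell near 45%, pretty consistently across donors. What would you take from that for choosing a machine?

A gap of 70% against 45% means Maxwell delivers about two-thirds as much spike, or roughly 0.6 of a qPCR cycle. That is modest but convincing when repeated across twelve donors.

Nothing is likely to saturate. Two millilitres of healthy plasma contain roughly 5–20 ng of cfDNA, far below the binding capacity of columns or beads. Volume deserves a closer look, since Maxwell needs a protocol rated for the full 2 mL, and a nominal 60 µL elution may return less. To explain the whole gap, however, the eluate volumes would have to differ by about 1.5-fold, or Maxwell's eluate would have to inhibit the PCR by about a third. Measuring the volumes and running a few dilutions would settle both.

The more substantial question is whether the spike represents native cfDNA. Its length is close to the native 167 bp, and the tubes' EDTA leaves little nuclease activity during its few minutes in plasma. It is naked, though, whereas native DNA is wrapped around histones and has spent up to 96 hours with preservative. The spike therefore tests binding, washing and elution, but not release from protein, and 70% may overstate native recovery. To reverse the ranking, Maxwell would need to release native DNA over 1.5 times as efficiently as QIAsymphony. That is unlikely, since both Qiagen methods include proteinase K digestion, and any Maxwell protocol without digestion would probably fall further behind.

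The result favours QIAsymphony, which matches the manual columns on spike recovery. From 3,000 input copies, it would return about 2,100 against Maxwell's 1,350, a difference that matters for rare variants. Before purchase, a short human-target qPCR on the same eluates would cheaply confirm that the match extends to native cfDNA. Maxwell makes sense mainly if cost or convenience outweighs recovering about a third fewer molecules.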